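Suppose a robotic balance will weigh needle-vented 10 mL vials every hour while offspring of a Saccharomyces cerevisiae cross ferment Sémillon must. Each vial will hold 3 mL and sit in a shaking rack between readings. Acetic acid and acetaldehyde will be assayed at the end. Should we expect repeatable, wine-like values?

Most people would first inspect the mean CO2 curve. But each point is mass loss divided by volume, averaged across vials. Mass loss mainly tracks sugar conversion, and averaging hides scatter, so normal curves establish neither normal by-products nor agreement.

Expect shaken 3 mL to give scattered replicates and both compounds far above wine levels. Static 5 mL repeats best, though laboratories differ. Therefore compare six vials each of static 5 mL, shaken 5 mL and shaken 3 mL. Reject fills with excessive concentrations, and adopt static if absolute and relative scatter both clearly fall.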